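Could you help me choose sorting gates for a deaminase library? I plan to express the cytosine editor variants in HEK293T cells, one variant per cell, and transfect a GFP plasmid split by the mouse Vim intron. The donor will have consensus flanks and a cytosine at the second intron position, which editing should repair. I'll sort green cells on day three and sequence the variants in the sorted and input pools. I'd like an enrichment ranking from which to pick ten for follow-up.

Rebuild the reporter before choosing gates. With this intron and these flanks, plasmids carrying any single change in the two donor bases still fluoresce. Cells with inactive deaminases would enter your green pool, and the ranking would poorly reflect editing. A higher gate is no assured rescue, as the brightness of single mutants relative to the parent is unsettled.

1. Change both donor bases. Keep your target cytosine at position two and make candidates with different substitutions at position one. Editing the cytosine then leaves a single mutant, which is tolerated, so you don't need to restore the canonical donor. Match the guide to each candidate and keep the target in the editing window.

2. Clone each candidate's expected edited product. Also clone likely bystander products, especially those in the neighboring exon. An edit there can destroy fluorescence, which could make an active variant with a wide window look weak.

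3. Transfect these constructs separately in triplicate, with a transfection marker and no editor. Include the parent and a marker-only control. At three days, compare percent green and intensity among marker-positive cells.

4. Keep a pair whose starting state is at background and whose edited state is strong. Changing both bases turns fluorescence off, but that isn't established for every combination, so choose from the ones you have tested.

5. Set the sorting threshold above the chosen double mutant without editor, and confirm that its cloned product falls well inside the gate. Use the same marker range for the sorted and input pools.

6. For each variant, calculate log2 of its read frequency in the green pool divided by its frequency in the input, using independent replicate sorts.

Run the library on the selected double mutant, and take forward the ten variants with the strongest consistent enrichment.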